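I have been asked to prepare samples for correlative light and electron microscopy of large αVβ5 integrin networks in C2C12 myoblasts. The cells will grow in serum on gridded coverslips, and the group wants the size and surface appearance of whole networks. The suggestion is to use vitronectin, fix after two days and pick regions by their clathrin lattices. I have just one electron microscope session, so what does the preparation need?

My biggest worry is choosing regions by lattice. Something like four-fifths of a network has no clathrin, so I would be photographing patches and calling them the whole. The boundaries have to come from fluorescence first.

I also need networks to exist when I fix. Vitronectin gives little plaques around day four and networks by day ten or so. They might show up sooner, but day two is a gamble. Fibrillar collagen I gives them within three days. Those figures aren't from matched conditions, so I won't claim a speed advantage, but I will use collagen.

First, I'll chill everything and mix rat-tail collagen I, 10× DMEM and 10× reconstitution buffer at 8:1:1 on ice. I'll start from the customary 3–4 mg/mL stock, with bicarbonate at 26 mM and HEPES at 20 mM final, and check for a pH close to 7.4.

Next comes a 3-minute spin at 9,000 g and 4 °C. I'll smear the mix very thinly over the grids, since my TIRF maps will reach only 100–200 nm. After 5 minutes on ice, it gets 30 minutes at 37 °C in 5% CO₂, and it mustn't dry.

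Then I'll seed in DMEM with 10% serum and fix at 72 hours. Alongside, I want β5 knockdown cells, where stonin1 should go diffuse, and cells on Matrigel. Matrigel suppresses these adhesions at 24 hours, so I must confirm that it still does at 72.

I'll label αV, stonin1, vinculin and clathrin, and map interconnected regions with the first two and no vinculin. Plaques and retraction fibers carry stonin1 too, so I'll reject them by shape. For each map, I'll note the grid square and divide the enclosed clathrin-positive area by the total.

I'll spend the session imaging each mapped network from edge to edge, including the stretches with no lattice.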